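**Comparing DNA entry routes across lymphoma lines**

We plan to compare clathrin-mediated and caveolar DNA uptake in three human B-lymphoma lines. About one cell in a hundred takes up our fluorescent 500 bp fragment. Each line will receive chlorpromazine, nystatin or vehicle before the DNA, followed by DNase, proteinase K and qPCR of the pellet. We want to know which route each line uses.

1. Titrate several drugs per pathway in each line. Some raise the signal 5- to 30-fold despite digestion, and which ones varies with cell type.
2. Add an impermeant dye with the DNA, and compare treated and vehicle cells by flow cytometry. Entry into a few percent more cells would outweigh complete inhibition.
3. If dye-positive cells carry much probe, first try lower doses, other drugs or sorting intact cells.
4. Otherwise proceed, unless labeling or qPCR rises. Then image digested, dye-negative cells to separate binding from entry.
5. Record any unexplained large rise as "pathway untested."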